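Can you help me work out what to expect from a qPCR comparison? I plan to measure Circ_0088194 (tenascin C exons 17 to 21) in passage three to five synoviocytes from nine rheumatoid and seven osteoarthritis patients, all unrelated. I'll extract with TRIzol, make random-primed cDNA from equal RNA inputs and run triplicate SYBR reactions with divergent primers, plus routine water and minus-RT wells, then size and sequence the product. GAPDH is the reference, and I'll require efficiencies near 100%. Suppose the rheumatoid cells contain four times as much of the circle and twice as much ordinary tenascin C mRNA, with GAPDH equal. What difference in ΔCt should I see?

Your divergent primers detect exon 21 joined back to exon 17, a junction absent from ordinary tenascin C mRNA, so the twofold rise in that message does not enter the calculation. A genomic duplication could create the same junction, but such a rare rearrangement would have to recur among unrelated patients, mainly the rheumatoid ones, to explain a group difference. Amplification directly from DNA would also show in your minus-RT wells. It is not a realistic explanation here.

At near 100% efficiency, each cycle doubles the product, so four times as much circle crosses the threshold two cycles earlier while GAPDH stays put. With ΔCt defined as circle Ct minus GAPDH Ct, expect the rheumatoid mean to be about 2 cycles lower. For example, an osteoarthritis ΔCt of 10 would correspond to a rheumatoid ΔCt of 8, with individual patients scattered around those means. That is a ΔΔCt of −2.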